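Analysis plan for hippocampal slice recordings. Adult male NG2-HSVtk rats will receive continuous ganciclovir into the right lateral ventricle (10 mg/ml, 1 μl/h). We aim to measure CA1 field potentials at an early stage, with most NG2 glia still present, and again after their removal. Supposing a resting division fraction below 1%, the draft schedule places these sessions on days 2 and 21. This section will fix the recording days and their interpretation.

Scheduling from resting division is customary, but it badly underestimates killing here, since that rate does not limit division once cells die. In these rats, this regimen eliminates over 99% of hippocampal NG2 glia by day 2 and substantially damages neurons. As results vary among labs, we will first compare right-side NG2+/Olig2+ density in transgenic littermates after two days of ganciclovir or vehicle. Recordings with glia intact will come from vehicle animals. Day 2 will be the depleted session, and its responses will be interpreted as coming from injured tissue.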